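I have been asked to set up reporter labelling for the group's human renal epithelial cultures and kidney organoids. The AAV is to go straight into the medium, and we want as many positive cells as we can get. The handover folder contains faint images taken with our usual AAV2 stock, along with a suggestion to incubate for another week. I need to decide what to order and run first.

I should start with AAV6. It tends to label most renal epithelial cells in a dish and much of an organoid, while AAV2 is weak and AAV9 weaker. Those faint images could therefore reflect the capsid, which extra waiting would leave unchanged. I'll order our existing cassette in AAV6 and run both vectors at 100,000 vector genomes per cell. At 72 hours I'll score live single cells against a no-vector control and look inside the organoids. The supporting evidence is narrow, so I want that check before considering penetration or timing.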